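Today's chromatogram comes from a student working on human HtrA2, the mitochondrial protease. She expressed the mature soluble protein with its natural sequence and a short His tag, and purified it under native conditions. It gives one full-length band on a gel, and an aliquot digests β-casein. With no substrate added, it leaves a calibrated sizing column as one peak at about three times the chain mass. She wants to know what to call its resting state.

She should read it as a trimer, and I want you to see why the ordinary reading is sound.

When would we hesitate over an HtrA? We would hesitate if someone had swapped the catalytic serine for alanine to stop self-digestion. That swap can raise the subunit count. We don't know how widespread the effect is, but removing bound peptides can't rule it out, so you would have to go back and measure the wild type. Now look at what she expressed. It has the natural sequence, it is intact, and it cuts casein. She already has the right molecule on the column, and making a mutant would add nothing to this question.

So she finishes in the usual way. First, she plots the logarithm of each standard's mass against its elution volume and reads off the apparent mass of her peak. Second, she divides by the sequence mass, including the tag, which gives her about three. Third, she loads 10, 50 and 200 micromolar protein and watches whether the peak moves earlier, which would suggest further association. Fourth, she tries buffers from about pH 6 to 9, because some family members come apart in acid. Fifth, she collects the peak and injects it again to see that it returns to the same place. Remember that a column responds to shape as well as mass. If any ratio lands awkwardly between whole numbers, multi-angle light scattering will settle it. She has no need of an electron microscope to do this counting.

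Then she writes that mature HtrA2 elutes as a trimer without added substrate, and she gives the buffers and concentrations. Plenty of human and Gram-negative HtrAs are trimers or larger, while some Gram-positive ectodomains are monomers, so family membership alone would not have told her. Her own measurement on the active enzyme supports the claim.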